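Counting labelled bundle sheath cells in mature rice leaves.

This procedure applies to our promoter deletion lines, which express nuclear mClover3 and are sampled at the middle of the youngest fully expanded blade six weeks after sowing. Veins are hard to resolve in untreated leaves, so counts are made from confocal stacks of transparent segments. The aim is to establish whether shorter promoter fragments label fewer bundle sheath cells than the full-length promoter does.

The detail that governs this preparation is that the reporter is mClover3. It needs both surface scraping and three hours of fixation to persist in ClearSee. The 1.5 hours that serves for mTurquoise2, mKOκ and tdTomato can leave it dim or undetectable, making a weak promoter fragment seem inactive. Colour is no guide: mNeonGreen is inadequately preserved by scraping or even overnight fixation, and should be imaged live.

1. Run a known positive leaf through the procedure first. Record live scraped, freshly fixed and cleared pieces at one depth with unchanged settings. These conditions have only qualitative support and may need adjusting for faint lines. Include wild type to judge background, remembering that it has no reporter to lose.
2. Scrape the adaxial side two or three times with a sharp razor, without letting it dry or damaging the bundle sheath. The surface is suspected of hindering fixative entry.
3. Immediately slice 5 mm segments into 4% formaldehyde, made fresh from paraformaldehyde, with 0.1% Silwet L-77. The surfactant helps wet the leaf, and speed limits wound responses.
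4. Maintain vacuum for the entire three hours at room temperature. Break and reapply it five times at the start and every 15 minutes thereafter to help replace trapped air with fixative. Go by the timer, because sunken segments may still be underfixed.
5. Give two washes in phosphate-buffered saline, one minute apiece, to remove excess formaldehyde.
6. Agitate gently at room temperature in ClearSee, containing 10% xylitol, 15% sodium deoxycholate and 25% urea (all w/v). Supply fresh solution every one to three days. Clearing slows with age, so allow four days for young leaves and as much as four weeks for older ones.
7. Detect mClover3 with 506 nm excitation and a 513–523 nm window. Count the deletion lines only once the pilot retains its shallow signal. If those nuclei were bright in life and are now faint, return to steps 2 to 4, because the dimmest positives are probably being missed.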